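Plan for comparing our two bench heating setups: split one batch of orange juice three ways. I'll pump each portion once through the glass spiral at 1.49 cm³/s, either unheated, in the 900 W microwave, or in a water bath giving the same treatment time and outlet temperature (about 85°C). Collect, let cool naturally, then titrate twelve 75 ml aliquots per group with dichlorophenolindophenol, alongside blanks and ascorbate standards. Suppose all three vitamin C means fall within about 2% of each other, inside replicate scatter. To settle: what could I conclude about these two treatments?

Dichlorophenolindophenol titration works best on acidic, lightly coloured samples in which ascorbate is the main fast reductant. Orange juice is a classic application and has those properties, so the question is whether heating changes them.

Heating can generate reductones that consume dye and conceal ascorbate loss. However, juice contains roughly 50 mg of ascorbate per 100 ml, so hiding even a 5% loss would require reductants equivalent to about 2.5 mg. That is unlikely after a brief pass to 85°C at acidic pH, even with natural cooling. Such interference matters more in severely heated or long-stored, browned products.

The dye also misses dehydroascorbic acid, which retains vitamin activity. Oxidation to that form would lower your titre, though, so it cannot explain away agreement with the unheated portion. Good retention is chemically reasonable because acidity slows ascorbate oxidation and dissolved oxygen is limited.

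You could conclude that neither treatment, including its cooling period, caused a detectable loss of reduced vitamin C relative to pumped, unheated juice, and that neither retained it measurably better. Report confidence intervals on the differences, which will probably limit any effect to a few percent in these runs, with the twelve aliquots describing titration precision. The conclusion applies to this juice at 1.49 cm³/s and about 85°C, and does not establish how the setups would compare under heating severe enough to cause appreciable loss.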